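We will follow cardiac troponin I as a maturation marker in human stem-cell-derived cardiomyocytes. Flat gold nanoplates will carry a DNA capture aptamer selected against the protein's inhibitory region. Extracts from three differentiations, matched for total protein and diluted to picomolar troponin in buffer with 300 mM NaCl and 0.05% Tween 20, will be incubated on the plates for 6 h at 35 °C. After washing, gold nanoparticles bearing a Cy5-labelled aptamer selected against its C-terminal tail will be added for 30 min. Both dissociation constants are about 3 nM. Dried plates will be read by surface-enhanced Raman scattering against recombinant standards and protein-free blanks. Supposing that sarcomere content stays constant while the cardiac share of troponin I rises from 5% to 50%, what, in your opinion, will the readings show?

If only the cardiac isoform registered, I'd expect a tenfold rise. Picomolar protein is far below both dissociation constants, so capture shouldn't saturate. But what do the extracts contain that the standards and blanks lack?

The main thing is the rest of the troponin I. Immature cardiomyocytes use the slow skeletal isoform, which the cardiac form replaces as they mature. With constant sarcomere content, total troponin I stays about the same. The inhibitory region is nearly identical in the two isoforms, and much of the C-terminal tail is conserved too, whereas the distinctive cardiac feature is the N-terminal extension. Both aptamers are therefore likely to recognise the slow form, and neither is described as counter-selected against it. This error won't cancel between samples, because the slow form falls exactly as the cardiac form rises.

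How much cross-reaction would matter? If slow troponin I gives a fraction r of the cardiac response, the apparent rise is (0.5 + 0.5r)/(0.05 + 0.95r). Even r = 0.1 shrinks tenfold to about 3.8-fold, and r = 0.5 leaves about 1.4-fold. I'd need roughly hundredfold discrimination to approach the true change, which seems unlikely with these targets.

Could troponin T, troponin C or unrelated proteins contribute? They lack these sequences and would have to bind both aptamers, so I'd expect little signal from them in such dilute, salty, detergent-containing extracts.

I expect strong readings that stay nearly flat or rise only modestly, tracking total troponin I and greatly overestimating the cardiac form in immature cells. The standards and blanks will look fine while maturation appears stalled. I'd test recombinant slow skeletal troponin I alone and in 95:5 and 50:50 mixtures with cardiac protein, replace one aptamer with a binder to the cardiac N-terminal extension, and confirm the switch by isoform-specific western blot.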